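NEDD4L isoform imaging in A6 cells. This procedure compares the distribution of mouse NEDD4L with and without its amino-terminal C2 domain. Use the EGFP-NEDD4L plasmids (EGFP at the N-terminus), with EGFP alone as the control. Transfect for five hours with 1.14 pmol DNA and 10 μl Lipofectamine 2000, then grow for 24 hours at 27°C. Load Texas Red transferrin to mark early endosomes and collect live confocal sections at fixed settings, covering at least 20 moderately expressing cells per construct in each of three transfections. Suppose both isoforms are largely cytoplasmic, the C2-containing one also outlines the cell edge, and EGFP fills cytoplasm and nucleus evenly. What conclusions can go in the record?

The useful comparison is between your two fusions, which share the tag, host cells and imaging settings. One thing that doesn't strictly cancel is the tag's position, since EGFP sits beside the C2 domain in one and beside a different sequence in the other. To produce your result artificially, it would have to create edge binding in the C2 isoform or selectively hide it in the shorter one. EGFP alone shows no edge preference, and C2 domains bind membranes through loops on a folded surface, without needing a free amino terminus. The outline itself shows that targeting survives tagging. A hidden, equally effective signal in the shorter isoform is possible but has nothing here to support it. A C-terminal tag would bring its own problem, because the HECT domain needs its extreme C-terminus for normal activity.

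Free EGFP also differs from the fusions in size. At about 27 kDa it diffuses through nuclear pores, whereas fusions well above 100 kDa do so poorly. Their largely cytoplasmic distribution therefore doesn't demonstrate active export or retention. Size cannot explain the edge difference, however, because both fusions are large. Equal molar DNA needn't give equal protein either, but choosing moderately expressing cells at fixed settings limits that difference, and extra soluble protein would brighten the cytoplasm without drawing a rim.

You can record that both EGFP-tagged mouse isoforms are predominantly cytoplasmic in live A6 cells, and that the C2-containing isoform is additionally enriched at the cell periphery, consistent with C2-dependent plasma membrane targeting. EGFP alone shows neither pattern. Keep the statement to transiently expressed proteins under these conditions, since the images cannot separate direct lipid binding from association with a cortical partner, or establish calcium dependence. The observations you describe support no conclusion about early endosomes until you have scored overlap with the transferrin channel.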